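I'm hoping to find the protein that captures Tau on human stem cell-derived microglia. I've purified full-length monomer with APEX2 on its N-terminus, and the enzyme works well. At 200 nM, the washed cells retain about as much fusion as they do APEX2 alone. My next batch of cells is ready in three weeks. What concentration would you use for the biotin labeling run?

Put APEX2 on the C-terminus before changing the dose. At the N-terminus it can abolish Tau's cell binding despite intact repeats, apparently by masking a binding region, so your microglia may still have receptors. The evidence is from one cell line, so check directly. Titrate both fusions and free enzyme around 200 nM on neuroblastoma cells, serum-free, for 30 minutes at 4 °C. Wash cold, blot beside inputs, and subtract the free enzyme signal. Label microglia with whichever fusion shows rising net binding. If neither does, test untagged Tau.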